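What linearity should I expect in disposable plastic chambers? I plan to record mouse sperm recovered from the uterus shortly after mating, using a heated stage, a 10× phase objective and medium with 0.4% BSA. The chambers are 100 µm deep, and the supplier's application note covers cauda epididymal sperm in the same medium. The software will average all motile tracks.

Best answer: Your assurance about the chamber comes from cells with a different history from yours. Whether something clings to a wall depends on both surfaces, so a wall that releases one preparation can hold another. Anything held but still thrashing then enters the average with almost no forward progress.

If that happens to your uterine sperm, linearity will come out too low, and straight swimmers will seem to wander. I can't give you a number, because sticking on your plastic is unknown. There is good reason to check, though. On glass, BSA leaves roughly three in four fresh ejaculated mouse sperm caught by the head, while epididymal sperm barely stick. Secretions added at ejaculation are probably responsible.

So don't count on albumin to give you a nonadhesive chamber. Split a fresh uterine sample between your plastic and a glass chamber with both faces coated in a dried film of 0.5–1% agarose, rehydrated with warm medium. Watch the videos and score motile cells as free, intermittently attached or continuously attached. Use whichever surface brings attachment to around 10% or less without weakening the beat. If neither does, try poly-HEMA and test again. Take linearity only from tracks without attachment, and give the attached fraction alongside it.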